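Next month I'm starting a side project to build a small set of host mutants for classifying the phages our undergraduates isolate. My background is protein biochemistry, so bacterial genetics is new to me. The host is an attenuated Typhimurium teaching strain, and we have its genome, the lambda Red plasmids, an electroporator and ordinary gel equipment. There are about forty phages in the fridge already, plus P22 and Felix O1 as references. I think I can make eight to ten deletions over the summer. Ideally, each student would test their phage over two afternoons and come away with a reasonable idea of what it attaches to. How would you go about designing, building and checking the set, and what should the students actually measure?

I'd delete btuB, fhuA, ompC, ompA, tolC, flgK (flagella in both phases), waaL (O antigen attachment), waaG (outer core) and waaB (core branch galactose). Deleting waaG also removes O antigen, which can expose a protein receptor and hide a core requirement, while waaB tests one sugar with O antigen retained.

- Build each with a kanamycin cassette carrying 50-base homology arms. Grow Red cells at 30°C, induce with arabinose, electroporate, then cure the plasmid at 37 to 42°C.
- Check both junctions and gene loss by PCR, and complement informative mutants. P22 should fail on waaL and waaG, while Felix O1 should infect waaL but fail on waaG. Check by silver staining that waaB keeps a normal O antigen ladder.
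- Have students spot 5 µL tenfold dilutions on every mutant and the parent, then count plaques next afternoon. A hundredfold drop in plating efficiency suggests a receptor. Confirm with adsorption assays, including LPS mutants that still plaque.

Make waaL first and screen all forty phages, since many will probably need O antigen. Save the last slot for a double mutant.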